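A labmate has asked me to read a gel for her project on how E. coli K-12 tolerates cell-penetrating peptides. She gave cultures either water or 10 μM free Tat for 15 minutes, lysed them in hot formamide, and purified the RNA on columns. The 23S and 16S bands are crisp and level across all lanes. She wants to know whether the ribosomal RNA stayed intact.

Ribosomal bands form because abundant molecules of equal length migrate together, while breakage spreads them into faster fragments. Extraction can complicate that picture when cells receive Tat coupled to a peptide nucleic acid, since hot formamide can then alter the apparent sizes. Her cultures received only the peptide, so that concern does not apply and I need no second lysis method. I will read the gel normally and tell her that it shows no detectable rRNA breakdown at this dose and time.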